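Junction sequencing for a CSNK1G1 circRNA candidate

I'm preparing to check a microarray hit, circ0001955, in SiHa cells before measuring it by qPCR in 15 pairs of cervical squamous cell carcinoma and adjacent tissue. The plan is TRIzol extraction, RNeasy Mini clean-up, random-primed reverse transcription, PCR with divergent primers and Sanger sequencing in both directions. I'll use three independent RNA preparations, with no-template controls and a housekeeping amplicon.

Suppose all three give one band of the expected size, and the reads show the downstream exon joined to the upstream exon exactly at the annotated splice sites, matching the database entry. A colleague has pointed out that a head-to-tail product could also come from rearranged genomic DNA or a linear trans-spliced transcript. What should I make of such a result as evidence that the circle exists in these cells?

Let's start with what the PCR detects, which is any template with the downstream exon placed before the upstream one. It doesn't see circularity directly, so we should ask what we would get if there were no circle. Ordinary CSNK1G1 mRNA would give the housekeeping-style evidence of good RNA, but our divergent primers would point away from each other and yield nothing, or misprimed products with the wrong sequence.

Could genomic DNA supply the junction? SiHa is a cancer line with rearrangements, and our clean-up may leave traces of DNA. But breakpoints usually fall in introns, so a genomic product would contain intronic sequence or be too long to amplify. A DNA join precisely at both splice sites is very improbable.

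A linear RNA is the fairer objection, since trans-splicing or transcription through a tandem exon duplication could give the identical junction. To overturn our reading, though, it would have to supply essentially all the product. Trans-splicing is rare in human cells compared with back-splicing, and a duplication would have to involve exactly the exons of an independently catalogued circle. Both are possible but unlikely.

Reverse transcriptase can also switch templates, but it tends to jump between short repeated sequences, giving junctions unrelated to splice sites. One exact, canonical junction in three preparations fits that poorly.

So we should take this result as good evidence that circ0001955 exists in SiHa cells, and proceed to the tissue qPCR with a junction-specific assay. Strictly, we have demonstrated the junction and inferred the circle. To demonstrate circularity for publication, we can compare RNase R-treated and mock-treated RNA, expecting the junction to largely survive while linear CSNK1G1 falls sharply. Genomic DNA and no-reverse-transcriptase reactions would cheaply answer the DNA point. We should expect these checks to confirm the reading.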